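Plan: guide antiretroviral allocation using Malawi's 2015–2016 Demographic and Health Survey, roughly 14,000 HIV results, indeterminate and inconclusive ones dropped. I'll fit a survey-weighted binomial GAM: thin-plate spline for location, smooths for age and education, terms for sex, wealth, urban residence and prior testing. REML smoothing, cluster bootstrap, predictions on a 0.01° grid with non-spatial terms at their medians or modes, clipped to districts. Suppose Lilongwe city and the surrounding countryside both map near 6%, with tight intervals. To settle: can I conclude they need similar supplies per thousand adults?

Start with what a pixel on this map measures. It gives the probability of HIV for one reference person, of median age and education and modal sex, wealth and testing history, placed at that location. Most Malawians live in the countryside, so that person will be rural even in central Lilongwe. Drug needs depend on the people who actually live there.

This matters because the urban term will absorb much of the city's excess, with wealth and prior testing possibly taking more. Holding them fixed removes that excess from the map. Urban prevalence in Malawi is roughly twice rural prevalence, so the effect is large enough to change an allocation. If the city were really at 12% and its surroundings at 6%, your model could fit both correctly and still map both near 6%. The bootstrap intervals could remain tight, since they describe uncertainty about the reference person.

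Smoothing could also hide a difference. A national spline may flatten a compact urban peak, and DHS coordinates are displaced by up to 2 km in towns and usually up to 5 km in the countryside, so your roughly 1 km grid overstates the resolution. This is secondary, because urban status is recorded independently of those coordinates and can recover much of the contrast.

So no, you cannot conclude that they need similar supplies. The city probably needs substantially more per thousand adults, with twice as much a rough expectation. Predict using each area's actual residence category and covariate mix, average those probabilities over its population, and bootstrap the resulting difference. Check this against direct survey-weighted estimates for urban and rural Lilongwe. Then convert prevalence to supplies using treatment coverage and clinic records, allowing for rural patients who collect their drugs in the city.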